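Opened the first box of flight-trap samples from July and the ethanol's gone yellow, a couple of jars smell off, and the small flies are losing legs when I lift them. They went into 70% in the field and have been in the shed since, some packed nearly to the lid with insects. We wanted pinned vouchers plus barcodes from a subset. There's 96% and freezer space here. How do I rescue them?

Get them into fresh 96% and a spark-free freezer at −20°C today, smelly jars first. Yellowing alone is harmless, but the smell and lost legs suggest rot in diluted ethanol.

Drain gently through fine mesh and split crowded jars, copying the labels, to give at least three volumes of ethanol per volume of insects. Replace it after 24 to 48 hours and again after a week. Move small flies with a wide pipette.

Take barcode legs before mounting, and test a dozen specimens from your best and worst jars. If full-length COI fails, try mini-barcodes.

Pin sturdy specimens, but dry small flies with HMDS in a fume hood, or a critical point dryer, and point-mount them. Any already falling apart are best kept as ethanol vouchers.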